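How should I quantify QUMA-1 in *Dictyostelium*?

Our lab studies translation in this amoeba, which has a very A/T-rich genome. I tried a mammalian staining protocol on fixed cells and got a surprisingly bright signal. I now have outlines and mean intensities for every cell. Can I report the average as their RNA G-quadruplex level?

Best answer: Not yet, because you may be counting DNA. In fixed *Plasmodium falciparum*, another A/T-rich organism, much QUMA-1 staining appears nuclear and DNase-sensitive, despite the dye favouring RNA in human cells. That evidence is thin and may not extend to amoebae, so test yours. Before staining, give parallel permeabilised samples DNase, RNases A and T1, or plain buffer for an hour at 37°C, and verify DNA removal with DAPI. Count only what disappears with RNase and persists with DNase as candidate RNA quadruplexes. Until then, call your average dye fluorescence.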